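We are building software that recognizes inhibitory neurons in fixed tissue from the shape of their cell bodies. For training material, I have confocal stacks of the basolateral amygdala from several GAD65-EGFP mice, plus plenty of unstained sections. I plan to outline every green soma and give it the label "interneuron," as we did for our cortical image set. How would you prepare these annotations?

Those labels would teach your software to call principal neurons inhibitory. The reporter is selective in cortex, but perhaps a third of its green cells in this nucleus are excitatory. That figure is only lightly supported, so measure it yourself. Stain spare sections from several animals for EGFP with CaMKII and interneuron markers, ideally confirming with Slc17a7 and Gad1 probes, and divide excitatory green cells by all green cells examined. Annotate each soma by its markers, keeping unresolved cells separate. Do not filter by size, because CCK basket interneurons are large too.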